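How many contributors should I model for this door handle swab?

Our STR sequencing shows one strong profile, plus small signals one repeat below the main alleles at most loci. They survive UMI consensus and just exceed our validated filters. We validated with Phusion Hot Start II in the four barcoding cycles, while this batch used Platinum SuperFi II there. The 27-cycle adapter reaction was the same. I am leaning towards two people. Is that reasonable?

The usual approach is to count everything above the validated filters as an allele, but your filters describe a different barcoding enzyme. Your second person could be stutter.

SuperFi II can produce around twice Phusion's stutter, even though each has proofreading and a DNA-binding domain. Those properties do not reliably predict slippage. Keeping the adapter reaction unchanged is little protection, as the brief barcoding step can have the larger effect even before consensus. An early slip can also dominate its UMI family, so consensus lowers both backgrounds while leaving one about double the other.

Put known single-source DNAs through this batch's exact workflow, including the same lot. Build consensuses from families of at least three reads. At every locus, divide the n−1, n+1 and other error counts separately by the assigned total, and derive new filters from their spread. Simply doubling the old filters is unsafe, because that factor has limited support and may depend on lot and locus.

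Then reassess the swab, and model a second contributor if signals remain that the new background cannot explain.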